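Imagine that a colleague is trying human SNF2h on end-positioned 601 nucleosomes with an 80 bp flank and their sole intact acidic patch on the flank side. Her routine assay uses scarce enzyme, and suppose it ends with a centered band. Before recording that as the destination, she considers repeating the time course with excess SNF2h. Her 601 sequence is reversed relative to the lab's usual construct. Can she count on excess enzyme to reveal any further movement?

The lone intact patch is on the flank side, which makes centering transient. Stopping there would mislabel an intermediate as the destination.

Yes, she can: excess SNF2h carries these octamers through the center and off the far end in both 601 orientations. She should run that course and sample her usual reaction overnight, with wild-type and no-ATP controls throughout. The long delay known for limiting Drosophila ACF isn't established for SNF2h, so she needs days only if results disagree or bands keep changing. If onward movement requires both ATP and the asymmetric substrate, she should record centering as an intermediate.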